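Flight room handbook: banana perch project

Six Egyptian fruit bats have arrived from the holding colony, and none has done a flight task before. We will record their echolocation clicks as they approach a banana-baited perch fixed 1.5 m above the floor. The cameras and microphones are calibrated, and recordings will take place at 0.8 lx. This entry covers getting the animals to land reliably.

1. Begin at about 28 lx, with the perch in its final position. Beginners started at recording brightness may never qualify, probably because they learn the layout by sight.
2. Continue until each bat lands successfully on 80% of trials on two consecutive days, so the location is familiar before you dim.
3. Drop to 0.8 lx and move nothing, because the bats now seem to depend on memory.
4. Retrain to the same standard before recording. Recovery is usually quick, but this advice rests on few animals, so confirm it in each bat.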